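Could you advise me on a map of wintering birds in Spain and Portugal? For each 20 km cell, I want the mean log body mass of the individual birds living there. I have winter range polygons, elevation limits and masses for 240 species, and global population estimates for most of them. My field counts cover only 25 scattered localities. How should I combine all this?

List the species whose winter ranges and elevation limits include each cell, add their log masses, and divide by the number of species. Do this even though you want an average over individuals. Local abundance is often nearly unrelated to mass, so omitting it adds little bias. Weighting by global population divided by range area usually adds more error than it removes, since a rangewide density says little about any one cell. The evidence is mainly North American, so check against your 25 localities, and adopt weights only if they predict those count-weighted means better.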